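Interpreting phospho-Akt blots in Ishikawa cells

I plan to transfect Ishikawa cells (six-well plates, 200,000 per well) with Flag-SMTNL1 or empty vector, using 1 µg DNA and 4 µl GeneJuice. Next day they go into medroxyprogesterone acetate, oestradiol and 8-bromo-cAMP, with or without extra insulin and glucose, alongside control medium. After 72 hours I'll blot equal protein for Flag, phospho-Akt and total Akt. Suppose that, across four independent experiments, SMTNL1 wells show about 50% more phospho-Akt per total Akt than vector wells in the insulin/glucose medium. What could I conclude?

Your SMTNL1 and vector wells share the DNA dose, reagent, hormones and medium, so the effects of those should largely cancel. Dividing by total Akt also handles loading, provided both signals are in their linear range and total Akt itself holds steady. Incomplete transfection would tend to dilute an effect within the expressing cells, so it is an unlikely source of a false increase.

One thing that doesn't automatically cancel is what happens to the cultures over 72 hours. If SMTNL1 slows growth, those wells could end up less crowded, with more insulin and nutrients remaining, and equal protein loading would hide that. With both supplements in excess, though, a 50% rise would probably require an obvious difference in cell number, which your protein yields would reveal. Only the SMTNL1 wells make an extra protein, too, but that burden alone is an unlikely cause of a consistent rise in Akt phosphorylation.

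The other concern is what the phosphorylation represents. Ishikawa cells lack functional PTEN and have high basal phospho-Akt, and you are sampling after three days of continuous exposure. Both arms share that background, so it doesn't undermine the comparison. It does mean that the signal combines basal activity, insulin input and feedback, so a higher value need not indicate a better response to insulin.

With comparable protein yields and Flag expression confirmed, you could conclude that SMTNL1 overexpression raises steady-state Akt phosphorylation at the site probed by about half in hormone-treated Ishikawa cells in insulin/glucose medium. Your other media will show whether the effect depends on that condition: compare the SMTNL1-to-vector ratios directly across them. The result wouldn't show that SMTNL1 acts directly on Akt or restores insulin sensitivity. For the latter claim, add a washout and serum starvation, followed by a 10 to 15 minute insulin challenge alongside unstimulated wells.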